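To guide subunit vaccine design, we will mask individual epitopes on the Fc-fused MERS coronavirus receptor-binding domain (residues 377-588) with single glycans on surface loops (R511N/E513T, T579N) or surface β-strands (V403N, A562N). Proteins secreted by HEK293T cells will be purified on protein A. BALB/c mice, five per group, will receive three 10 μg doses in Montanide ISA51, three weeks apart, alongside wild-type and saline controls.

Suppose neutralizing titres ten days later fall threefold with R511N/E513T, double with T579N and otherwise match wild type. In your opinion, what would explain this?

The likeliest explanation is that the glycan at 511 hides an important neutralizing epitope, whereas the glycan at 579 hides an immunodominant, non-neutralizing one that normally diverts the response. The sites at 403 and 562 make little net contribution.

Residue 511 lies in the receptor-binding motif, where antibodies can block attachment to DPP4. Covering it should elicit fewer such antibodies, which fits the threefold fall. Residue 579 lies in the core, away from the receptor contact, on a surface made more accessible by removing the domain from the spike. Masking it would reduce competition from unhelpful B cells and favour those recognizing neutralizing sites.

Could the substitutions instead have disturbed the fold and altered distant epitopes? That would require substantial structural change from surface modifications of a disulfide-stabilized domain. Both variants that change titres carry their glycans on exposed loops, which usually tolerate them well, and secretion provides some folding quality control. The β-strand substitutions, where disruption would be more likely, leave titres unchanged. Misfolding would also tend to lower neutralization, the opposite of the T579N result, while the fall with R511N/E513T is already expected from its position. Misfolding is therefore an unlikely explanation.

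With five mice per group, the fold changes are approximate, particularly the doubling. The pattern supports keeping the region around 511 exposed and taking T579N forward as the more promising immunogen.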